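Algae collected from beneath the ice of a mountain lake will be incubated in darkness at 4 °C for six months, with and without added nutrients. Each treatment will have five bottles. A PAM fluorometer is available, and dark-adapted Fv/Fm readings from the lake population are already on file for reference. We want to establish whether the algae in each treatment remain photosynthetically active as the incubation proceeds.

Activity will be defined as measurable electron transport in a rapid light curve. Matching the lake's Fv/Fm is insufficient, because that ratio can stay around 0.5 after transport becomes undetectable. At the outset and every sampling, initially weekly, dark-adapted samples will receive nine 20-second light steps spanning saturation for fresh material. Each irradiance E yields a relative transport rate of 0.5 × E × (Fm′ − F)/Fm′. Treatment comparisons of photophysiology will cover only dates with measurable transport. Wherever a curve is missing, we will state only whether variable fluorescence remained detectable.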